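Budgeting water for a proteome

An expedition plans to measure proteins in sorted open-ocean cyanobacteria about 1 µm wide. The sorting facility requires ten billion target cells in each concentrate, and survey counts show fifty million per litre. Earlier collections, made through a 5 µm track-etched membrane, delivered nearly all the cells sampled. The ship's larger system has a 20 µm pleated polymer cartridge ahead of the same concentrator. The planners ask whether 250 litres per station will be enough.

The earlier yield belongs to a different type of prefilter and cannot go into this budget. Fibrous cartridges retain cells much smaller than their rating, even when pleated. At 20 µm, recovery may be only around 60%.

The required volume is cells needed / (cell concentration × recovery). With a recovery of 0.9, the expedition needs about 220 litres. With 0.6, it needs about 330, and every planned sample would fall short.

The prefilter should therefore be settled first. Fit 35 µm pleated polypropylene, which can perform about as well as the membrane, and leave purity to the sorter. Evidence for this grade is limited, so pump replicate batches of diluted culture through the entire system at operating flow, using each filter in turn. Count by flow cytometry and divide total cells collected by total cells fed in. Move to a coarser cartridge if its recovery is clearly below the membrane's. Finally, repeat at full volume with natural seawater, and put that measured recovery into the budget.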